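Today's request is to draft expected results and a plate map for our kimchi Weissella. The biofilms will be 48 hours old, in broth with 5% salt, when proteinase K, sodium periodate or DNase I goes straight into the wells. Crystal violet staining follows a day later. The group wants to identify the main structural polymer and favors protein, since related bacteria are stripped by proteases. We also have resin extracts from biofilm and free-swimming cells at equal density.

I can't borrow the answer from relatives. If protein isn't the scaffold here, digesting it may just fluff up an attached layer, which then takes more stain. Periodate can darken wells too. Support for that explanation is limited, so I need evidence from our strain.

First I'll compare the extracts at 280 nm excitation and 370 nm emission. Similar fluorescence would hint at ordinary surface protein. My forecast would then be unchanged or higher staining with protease, possibly higher with periodate, and lower with DNase. Two days of growth and salty old broth don't rule out DNA as the scaffold or DNase as its remover.

The map needs a complete buffer control for each reagent, plus cell-free versions of every condition. I'll stain a companion plate at dosing, because the film may keep developing during that extra day.

After photographing the wells, I'll dissolve the dye and calculate R = (treated − its blank) / (buffer control − its blank). Values under one implicate the target in building or retaining biomass. Values over one need confocal biovolume or attached cell counts before I call them growth.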